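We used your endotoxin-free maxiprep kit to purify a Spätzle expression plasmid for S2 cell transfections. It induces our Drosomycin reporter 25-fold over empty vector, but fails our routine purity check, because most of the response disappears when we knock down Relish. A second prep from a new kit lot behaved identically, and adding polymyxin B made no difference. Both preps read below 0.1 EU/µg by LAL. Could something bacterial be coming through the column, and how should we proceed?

Your plasmid is probably fine, and the purity check is the likelier problem. In S2 cells, Spätzle-induced Drosomycin reporter activity can need Relish as well as Dorsal without any upstream Imd signalling, so a clean prep can fail this check. This may not hold in every S2 stock, so confirm it with the knockdowns below. If your empty vector was purified the same way, the 25-fold difference also argues against contamination alone.

Bacterial carryover is still possible. The contaminant to exclude is peptidoglycan, which activates Imd and can amplify a Toll response. Your LAL and polymyxin B results address LPS, which does not activate Imd.

To check, add each prep to cells without transfection reagent, at your usual DNA dose, and measure Diptericin by qPCR after four to six hours. Include elution buffer, empty vector and heat-killed E. coli controls. Pretreating with 1 µM 20-hydroxyecdysone for 24 hours improves sensitivity. Alongside, repeat your reporter assay with GFP, MyD88, imd, PGRP-LC and a second, non-overlapping Relish dsRNA, confirming that the imd and PGRP-LC knockdowns block the E. coli response.

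If Diptericin stays flat and the reporter needs MyD88 but not imd or PGRP-LC, use the preps and switch your purity check to imd or PGRP-LC. If only the original Relish dsRNA inhibits, replace it. If the DNA does induce Diptericin, prepare it again from half the culture volume, keeping precipitate off the column, or use caesium chloride banding, and send us the results with both lot numbers.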